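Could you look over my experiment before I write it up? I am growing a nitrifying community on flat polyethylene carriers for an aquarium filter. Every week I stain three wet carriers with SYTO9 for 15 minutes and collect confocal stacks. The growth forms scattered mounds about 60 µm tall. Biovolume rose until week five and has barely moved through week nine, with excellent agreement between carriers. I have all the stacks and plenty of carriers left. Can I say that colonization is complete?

First, reopen every week's stacks and view XZ and YZ sections through the biggest mounds. Bright rims around dark centers mean you may be measuring only their skins. Even low, scattered mounds can stain this way, hiding more biomass as they enlarge. Your carriers would all share that error and still agree.

Next, keep sampling for several weeks, cutting each carrier in two. Image one half. Sonicate the other for about three minutes in filtered, dechlorinated water, scrape and rinse it, and combine the liquids. Count cells by flow cytometry, checking that clumps have dispersed. Cells per area equals concentration times combined volume divided by sampled area.

If counts climb while hollow mounds give constant biovolume, colonization is continuing, and you should report biovolume as a lower bound. If the mounds stain throughout and counts level off, your plateau is supported. Until then, it is inconclusive.

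Also try longer staining on spare mature carriers, with a sterile background control. It may not help, because cavities and light loss also produce dark centers.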